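Loading doxorubicin into surfactant vesicles is the purpose of a method I've just read, in which a salt gradient pulls the drug inside. Heat is supposed to hurry it across the membrane, yet room temperature traps more, probably because hot vesicles let the gradient leak away.

Another method anchors nanobodies, which are small antibody fragments, to liposomes after a reducing agent frees one attachment site. Vigorous reduction probably exposes two more, leaving less of the singly anchored product. In both, a treatment meant to help starts to favour something else when overdone.

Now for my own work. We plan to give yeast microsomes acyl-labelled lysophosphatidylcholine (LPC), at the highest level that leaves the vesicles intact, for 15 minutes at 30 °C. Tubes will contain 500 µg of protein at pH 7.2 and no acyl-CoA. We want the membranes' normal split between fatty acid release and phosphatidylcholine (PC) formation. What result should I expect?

We're choosing a level by what the system can survive, which says nothing about which outcome it favours. LPC is our equivalent of heat or reductant, though the resemblance is only in pattern. The direction comes from safflower microsomes, where thin evidence indicates an unexplained swing from PC to fatty acid under heavy dosing. I suspect, then, that we'd exaggerate hydrolysis in yeast too.

Cooling helps in both of those methods, but here I need to adjust the amount. I'll quantify endogenous LPC per tube, E, without borrowing safflower's 14 nmol/mg, and add about that much. A series from 0.5 to 5 times E will test dose dependence. I'll also look for labelled diacylglycerol and credit it as a probable product of new PC. With an addition equal to E, I'll halve the stock specific activity when calculating nanomoles.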